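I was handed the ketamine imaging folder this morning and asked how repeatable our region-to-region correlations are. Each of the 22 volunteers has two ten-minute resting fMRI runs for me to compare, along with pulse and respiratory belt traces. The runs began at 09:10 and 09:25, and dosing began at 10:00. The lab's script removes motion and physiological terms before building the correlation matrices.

Does this need more than the script? I would worry if one run were acquired under ketamine, because altered circulation, breathing and movement can leave artefacts that pass for stronger connectivity. The direction of change can then depend on whether independent component analysis is used for cleaning.

But both runs ended before dosing began, so the drug cannot have made either one noisier. I will run the existing script on both, transform the correlations with atanh, and report each connection's intraclass correlation and mean difference between runs.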